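At 20 μM, the "inactive" compound PIR3.5 can kill more HL-60 leukaemia cells than IPA-3, the kinase inhibitor it controls for. Most other lines suffer only mildly, and the reason is unknown. Subtract that death and the inhibitor would seem protective.

I've also been reading that a protein's normal variant can kill cells with faulty protein disposal, probably from the burden of making it. Scored against that variant, the disease form looks benign. Both references carry a reputation that fails in certain cells.

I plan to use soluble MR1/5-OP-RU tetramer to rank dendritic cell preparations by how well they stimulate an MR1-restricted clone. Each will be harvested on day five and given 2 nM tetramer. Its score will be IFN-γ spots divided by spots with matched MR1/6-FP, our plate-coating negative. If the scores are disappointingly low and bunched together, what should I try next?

My denominator is also a treatment, vouched for under other conditions, and any activity in it squeezes ratios towards one. For PIR3.5 or the normal protein, read 6-FP; for the sensitive line, read dendritic cell cultures. I could discard good preparations, and adding more tetramer could make matters worse.

High concentrations of MR1/6-FP can activate a clone via dendritic cell cultures even though the coated reagent does nothing. With only one clone behind that observation and no explanation, I must find the onset myself. So I'll go down in dose, titrating both tetramers from 2 nM to about 0.01 pM on each preparation, beside wells with both cell types and no reagent. I'll check each 6-FP point against those wells and rank preparations by their 5-OP-RU EC50, expecting around 0.2–1 pM.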